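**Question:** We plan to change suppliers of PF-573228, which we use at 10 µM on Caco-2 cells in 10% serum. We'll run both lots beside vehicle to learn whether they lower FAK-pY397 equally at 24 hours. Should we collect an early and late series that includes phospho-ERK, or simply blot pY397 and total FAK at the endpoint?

**Best answer:** You are reading a signaling network once, long after disturbing it. That can mislead when one component's behavior is inferred from another's, because connected pathways can compensate or even overshoot. In Caco-2 cells, this drug can raise phospho-ERK within an hour and keep it high for a day while FAK phosphorylation and migration fall. Results elsewhere are mixed, so anyone making a claim about ERK should check their own cells early and late.

Your question, however, concerns pY397 at 24 hours, which you will measure directly. ERK may well rise, but that cannot change whether the two lots match on this measurement. Take the endpoint option, divide pY397 by total FAK, normalize to vehicle, and compare the lots.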